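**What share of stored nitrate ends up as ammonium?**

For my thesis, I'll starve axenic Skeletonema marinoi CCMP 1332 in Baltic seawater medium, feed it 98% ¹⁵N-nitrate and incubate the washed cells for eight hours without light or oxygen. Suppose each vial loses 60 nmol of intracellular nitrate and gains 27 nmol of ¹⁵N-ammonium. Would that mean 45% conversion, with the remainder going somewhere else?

**Best answer:** Measure the store's ¹⁵N fraction at time zero. Starving and reloading this diatom can leave its store only about half labeled, so ¹⁵N-ammonium understates conversion.

Wash the loaded cells in nitrate-free NaCl solution of matching salinity and pellet three samples. Measure total nitrate with a NOx analyzer and ¹⁵N-nitrate with the cadmium/sulfamic acid assay, then calculate f = ¹⁵N-nitrate/total nitrate. If f were 0.50, your 27 nmol would represent 54 nmol, or 90% conversion. Divide your labeled ammonium by your own f, and report that amount as a share of the nitrate lost.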